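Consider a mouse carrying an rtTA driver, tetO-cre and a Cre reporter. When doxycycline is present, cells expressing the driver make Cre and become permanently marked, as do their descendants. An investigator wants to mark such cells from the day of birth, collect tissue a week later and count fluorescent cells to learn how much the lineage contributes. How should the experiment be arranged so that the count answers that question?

The usual approach, feeding the dam doxycycline, relies on milk, which probably delivers too little. The labeled count roughly equals lineage size multiplied by labeling efficiency, so weak induction makes a lineage look small. Efficiency depends on drug reaching the pup, which argues for bypassing milk. Therefore, inject each pup intraperitoneally with 100 mg/kg doxycycline at P0, then keep the dam on 625 mg/kg doxycycline chow until collection. The reported gain is unquantified and may vary by driver, so check what fraction of driver-expressing cells carry the reporter.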